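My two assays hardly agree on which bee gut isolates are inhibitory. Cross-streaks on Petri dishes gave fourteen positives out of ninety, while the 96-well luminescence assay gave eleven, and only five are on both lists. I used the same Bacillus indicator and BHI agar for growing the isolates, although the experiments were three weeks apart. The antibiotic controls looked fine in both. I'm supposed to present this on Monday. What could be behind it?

Most likely the assays are measuring different things. A cross-streak gives the producer a head start and scores growth inhibition by whatever diffuses, while luminescence reports the indicator's metabolism at one moment. Wells also change aeration and trap metabolites, so the same BHI can give different chemistry.

Next I'd suspect borderline calls. Nutrient competition alone can dim the indicator, so count only wells at blank level after 24 to 48 hours, provided indicator-only controls still glow strongly. Before Monday, plot zone width against log luminescence for all ninety. If the fifteen disagreements sit near your cutoffs, thresholds explain much of it. Map them by well too, since edge clustering suggests drying.

Acid is another candidate, as many bee gut isolates ferment glucose and small wells acidify easily. Check the agar pH, then retest with 50 to 100 mM MOPS at pH 7. If you added the indicator in agar, poorly diffusing antibiotics can leave a glowing rim of survivors that hides a producer. This may not apply to your Bacillus, so image the wells and add it in broth if you see rims. Finally, producer age or inoculum may have changed over three weeks, which antibiotic controls wouldn't reveal.

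The quickest way to separate these is to run all twenty positives and a few negatives in both assays together, from the same cultures, in triplicate. Consistent disagreement points to format, while flipping calls point to variability. Settle stubborn cases with indicator viable counts.

On Monday, present five supported by both assays, nine by cross-streak only, six by luminescence only and seventy negative. Chance alone would give about two shared hits, so you have modest agreement and five good leads.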